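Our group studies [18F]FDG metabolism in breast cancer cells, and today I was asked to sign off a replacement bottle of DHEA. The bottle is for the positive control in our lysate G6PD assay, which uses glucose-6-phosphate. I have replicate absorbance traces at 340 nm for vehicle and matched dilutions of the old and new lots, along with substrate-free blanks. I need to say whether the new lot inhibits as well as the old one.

Does anything here depend on how DHEA affects the tracer? That would matter if I were using these traces to predict FDG metabolism in living cells. There, DHEA can increase uptake and oxidised products despite inhibiting glucose-6-phosphate oxidation. Results differ among labs, so anyone making that prediction should check it with FDG-6-phosphate and separate G6PD and H6PD knockdowns.

This bottle, though, is going into a glucose-6-phosphate lysate assay, and that is exactly where it was tested. No fluorinated substrate or intact cell enters the claim. The ordinary lot comparison will do.

I will fit the initial linear part of each trace and subtract the blank slope. Percentage inhibition is 100 × (1 − corrected DHEA rate ÷ corrected vehicle rate). After confirming equal protein and solvent in the wells, I will compare lots at each concentration. Slower NADPH formation means inhibition here. If the lots agree within our usual assay tolerance, I will approve the bottle without further experiments.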